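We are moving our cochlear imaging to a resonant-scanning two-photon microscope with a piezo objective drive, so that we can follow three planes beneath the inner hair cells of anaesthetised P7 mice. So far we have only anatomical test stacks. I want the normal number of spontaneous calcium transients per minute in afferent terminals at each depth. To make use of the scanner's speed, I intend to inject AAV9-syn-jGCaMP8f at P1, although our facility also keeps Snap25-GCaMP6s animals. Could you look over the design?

Image the Snap25-GCaMP6s pups. Afferent terminals are tiny, and dividing scan time among three planes leaves even fewer photons for each. Neonatal viral jGCaMP8f can leave you detecting roughly a tenth as many transients, probably because weak expression lets small events sink into noise. Faster indicator kinetics cannot make up for that shortage of light. Expression has not been isolated as the cause, so if you still want the virus, first compare it with transgenic pups at identical scan settings, and plot each terminal's rate against its resting brightness.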